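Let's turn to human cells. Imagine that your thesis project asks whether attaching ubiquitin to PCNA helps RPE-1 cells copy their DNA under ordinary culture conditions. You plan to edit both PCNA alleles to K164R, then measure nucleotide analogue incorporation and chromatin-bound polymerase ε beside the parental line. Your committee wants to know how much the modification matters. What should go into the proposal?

Propose four matched lines: parental, K164R, a knockout of the ubiquitin ligase RAD18, and the knockout combined with K164R. Treat the knockout as your principal test.

The reason comes from undamaged fission yeast. There, K164R slows overall replication and reduces the polymerase ε on DNA, and taking away Rad18 produces neither change. What Rad18 loss does produce is quieter: late regions fall behind, less PCNA sits on DNA, and single-stranded gaps become more common. So the two-strain experiment gives Rad18-dependent ubiquitylation too much credit. The favoured explanation, still unproven, is that the substitution makes a worse clamp, the alternative being that different modifications cover for one another. Labs don't all get the same answer, and your cells aren't yeast, so you need to find out in your own lines.

First, grow independent cultures of all four side by side. Remember that this lysine also takes SUMO. In fission yeast you would examine that by deleting the ligase Pli1, and you would need a corresponding control here.

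Second, measure when cells begin S phase separately from how quickly they get through it.

Third, look at the overlap. You may credit Rad18-dependent PCNA ubiquitylation with as much of a defect as both single mutants show, so long as the double is no worse than K164R.

Fourth, if nothing differs from the parent, look harder before dismissing a role. Sequence a BrdU time course, fit curves, and compare local replication at 25%, 50% and 75% overall completion. In yeast, the bins are 300 base pairs. That tells you relative timing, and it doesn't tell you fork speed.

Finally, choose your working line. If the three mutants are equally impaired, and the assay had room to show worse, K164R will serve for that assay. If K164R and the double look alike and are worse than the knockout, call the difference unexplained and build your thesis on the knockout.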